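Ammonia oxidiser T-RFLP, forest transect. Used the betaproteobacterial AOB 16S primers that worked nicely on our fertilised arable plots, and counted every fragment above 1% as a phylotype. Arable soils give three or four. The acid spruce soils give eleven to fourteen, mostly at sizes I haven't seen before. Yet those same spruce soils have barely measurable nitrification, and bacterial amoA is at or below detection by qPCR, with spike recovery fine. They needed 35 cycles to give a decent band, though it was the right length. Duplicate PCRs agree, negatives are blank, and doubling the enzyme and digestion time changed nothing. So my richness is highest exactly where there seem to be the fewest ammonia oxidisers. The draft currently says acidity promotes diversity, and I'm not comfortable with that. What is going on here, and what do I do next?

The extra fragments are most likely non-target amplification. These 16S primers are not perfectly specific, and when AOB are scarce, 35 cycles will amplify other bacteria, especially related betaproteobacteria. Those products can be the right length and entirely reproducible, so your controls would not catch them.

Pseudo-T-RFs from single-stranded amplicon may add peaks, since they increase with cycle number and survive extra enzyme. Real AOB missed by the amoA primers are less likely, given the low nitrification.

I would take the diversity claim out and proceed in this order:

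1. Sequence the products from two or three spruce soils and one arable control, using amplicon sequencing or about 30 clones each. This is the deciding test, because it shows whether they belong with Nitrosospira and Nitrosomonas.
2. Digest the sequences in silico and match them to your peaks, allowing a few bases of sizing error. Count only confirmed AOB fragments, including in the arable soils.
3. If peaks remain unexplained, treat the product with mung bean nuclease and repeat the T-RFLP. Pseudo-T-RFs should disappear.
4. Quantify archaeal amoA, since archaea often dominate ammonia oxidation in acid soils. Consider comammox amoA too.

If the sequences are mostly non-target, report that bacterial amoA was at or below detection and AOB richness could not be assessed. Nested PCR is unlikely to rescue it, because so few templates give unreliable profiles.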